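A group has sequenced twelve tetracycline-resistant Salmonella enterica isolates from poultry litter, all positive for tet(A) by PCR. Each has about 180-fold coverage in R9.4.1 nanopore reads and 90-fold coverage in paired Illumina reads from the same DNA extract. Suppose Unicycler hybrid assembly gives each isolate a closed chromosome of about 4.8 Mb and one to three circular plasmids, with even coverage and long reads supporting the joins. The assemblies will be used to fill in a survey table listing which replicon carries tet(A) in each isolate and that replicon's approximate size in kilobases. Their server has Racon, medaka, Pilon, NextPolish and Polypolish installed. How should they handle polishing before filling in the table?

The table needs two things from each isolate: the circle on which tet(A) sits and that circle's length in kilobases. Both depend on assembly structure, and here the replicons are closed, coverage is even and long reads support the joins.

What errors might remain? R9.4.1 reads tend to miscount homopolymers, which matters in an assembly built from them alone. Unicycler, however, builds its hybrid assembly from the Illumina graph and uses long reads mainly to bridge repeats. Most of the sequence should already have Illumina accuracy. Even if tet(A) lies within a repeated transposon, a few wrong bases would neither hide a gene of about 1.2 kb from a nucleotide search nor meaningfully change a plasmid's size.

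The preparation could have had side effects too. Extraction shears DNA, but evidently left enough long molecules to support the joins. Nanopore ligation and size selection can lose small plasmids, but the Illumina reads give Unicycler another way to recover them. Growing cultures can lead to plasmid loss, but both read sets came from one extract, so they describe the same population.

Then consider what the polishers would do besides correcting errors. Racon and medaka, run with the nanopore reads, could put homopolymer mistakes back into accurate sequence. Pilon and NextPolish can miscorrect repeats when short reads map to the wrong copy. Polypolish is more conservative and might fix a few bases, which would be useful for comparing isolates by single nucleotide differences. Those corrections would not move tet(A) to another replicon, so they would leave this table unchanged.

I would skip additional polishing and fill in the table from the Unicycler assemblies as they stand. They should search each assembly for tet(A) at the nucleotide level, record every replicon carrying it, round the lengths to the nearest kilobase and state in the methods that no further polishing was applied. The one check, available from that same search, is that each isolate has an essentially full-length hit agreeing with its PCR result. I am very confident that further polishing would change none of the assignments or approximate sizes.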